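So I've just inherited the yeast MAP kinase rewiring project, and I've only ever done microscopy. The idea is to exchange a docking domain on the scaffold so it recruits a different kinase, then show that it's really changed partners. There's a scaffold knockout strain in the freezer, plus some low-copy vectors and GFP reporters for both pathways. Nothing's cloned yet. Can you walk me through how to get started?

Start by checking that the wild-type scaffold rescues your knockout, since everything else depends on that assay. Streak the strain on YPD at 30 °C, confirm the deletion by PCR, and match its selection markers to your vectors.

Clone the scaffold with its own promoter (roughly 500 to 800 bp upstream) and a small tag into a low-copy vector using Gibson assembly. Then make a docking-domain deletion and two or three swaps, placing junctions in flexible regions predicted by AlphaFold. Sequence everything, and transform using lithium acetate, including an empty vector.

Grow three transformants each in selective medium to an OD600 near 0.5, then measure both reporters with and without each stimulus. For the mating and osmotic pathways, try 1 to 5 µM alpha-factor (MATa cells only) or 0.4 M NaCl for about two hours. Your microscopy will work well here, though flow cytometry is faster. Success means the original stimulus now activates the other reporter, with the swap but not the deletion.

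To show changed partners, immunoprecipitate each scaffold and blot for both kinases, checking that scaffold levels are comparable. Then confirm that deleting the new kinase abolishes the rewired output. Docking interactions can be too weak for co-IP, so keep two-hybrid as a fallback, and ask a yeast colleague to supervise your first transformation.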